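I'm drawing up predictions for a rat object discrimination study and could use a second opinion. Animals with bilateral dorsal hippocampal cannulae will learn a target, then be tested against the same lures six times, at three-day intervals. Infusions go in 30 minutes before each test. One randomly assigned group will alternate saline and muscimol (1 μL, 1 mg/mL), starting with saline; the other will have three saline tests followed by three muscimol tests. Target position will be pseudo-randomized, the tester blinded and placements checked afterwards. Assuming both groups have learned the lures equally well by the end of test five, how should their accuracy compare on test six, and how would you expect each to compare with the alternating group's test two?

Let's write out the schedules. The alternating group gets muscimol on tests two, four and six, and the blocked group on four, five and six. At test six, both are receiving their sixth infusion and third muscimol dose, and we have assumed equal learning.

Repeated reversible inactivation was built for stable, well-trained behaviour. It relies on the drug clearing, the tissue responding consistently and the task making the same demands each time. Do we have those properties? The previous dose was six days ago in one group and three in the other, but muscimol acts for hours. Carryover or tolerance would have to persist for days after just two spaced doses to separate the groups, which is unlikely. Infusion damage should also be matched.

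The task, however, does change. At test two, the rats have had only one session with the lures. By test six, they have had five. The hippocampus is likely to matter most while similar objects are still unfamiliar, whereas practised object-reward discriminations can be supported by perirhinal cortex and striatum. For accuracy to fall back to the test-two level, muscimol would have to cancel essentially all the benefit of four more sessions, despite leaving those systems working.

We should therefore predict about equal accuracy in the two groups on test six, with both above the alternating group's test two and probably near their recent saline performance. That improvement would most plausibly reflect experience with the lures, and would not by itself mean that muscimol had stopped working.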